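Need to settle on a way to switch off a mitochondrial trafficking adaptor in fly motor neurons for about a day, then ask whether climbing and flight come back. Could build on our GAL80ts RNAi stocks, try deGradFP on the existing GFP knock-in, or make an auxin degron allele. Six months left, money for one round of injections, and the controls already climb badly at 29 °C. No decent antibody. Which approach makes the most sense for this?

I'd make the auxin degron allele. It is the only option of the three that offers both fast removal and reversal at a constant temperature. GAL80ts RNAi needs the heat that already spoils your climbing assay, and both knockdown and recovery can take days. deGradFP acts directly on the protein, but it normally relies on the same temperature shift for timing.

Use your injection round to add the degron plus GFP at the position your existing knock-in already tolerates, with a removable visible marker for screening. The GFP lets you measure loss and return without an antibody. Request existing UAS-TIR1 flies now, and combine them with a motor neuron driver such as OK371 or D42 while you wait. Allow roughly three to four months to get verified experimental flies, which leaves little slack, so check chromosomes and plan the crosses before ordering.

Work at 25 °C with young adults. Pilot about 1, 5 and 10 mM of water-soluble K-NAA in food for standard TIR1, imaging at 6, 12 and 24 hours. Take the lowest effective dose, then follow GFP and behaviour for one, two, four and seven days after withdrawal. Every copy of the gene must be tagged, or the tagged allele placed over a null. Include the same genotype without auxin to reveal leaky degradation, and flies lacking TIR1 on auxin to reveal drug effects.

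The main biological risk is that one day won't impair behaviour, because mitochondria already at the terminals may keep working. Check their distribution or movement with a red mitochondrial marker, and include a three to five day treatment.

As insurance, start crossing deGradFP to your GFP knock-in now, under a drug-inducible neuronal GeneSwitch driver. This needs no injections or heat and gives an early indication of whether adult depletion matters. Reversal after RU486 withdrawal is slower, and a pan-neuronal driver sacrifices motor neuron specificity, but it gives you a workable fallback if the injections fail.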